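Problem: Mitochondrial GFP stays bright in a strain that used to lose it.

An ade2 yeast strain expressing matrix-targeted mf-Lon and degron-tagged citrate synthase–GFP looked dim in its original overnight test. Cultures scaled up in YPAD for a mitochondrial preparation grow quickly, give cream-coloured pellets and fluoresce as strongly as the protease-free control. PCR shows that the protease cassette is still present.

Likely cause: The medium supplies too much adenine. Degradation in ade2 cells appears only when adenine limitation slows growth, even with constitutive protease expression. Pale pellets suggest that this point was never reached.

Remedy: Restart from fresh colonies in synthetic glucose medium with 19 mg/L adenine. Shake at 30°C for 16–18 hours without diluting, and allow the red pigment to develop. Before collecting a large batch, check that its GFP is dimmer than that of a protease-free culture grown alongside. Suspect the constructs only if reddened cultures also stay bright.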